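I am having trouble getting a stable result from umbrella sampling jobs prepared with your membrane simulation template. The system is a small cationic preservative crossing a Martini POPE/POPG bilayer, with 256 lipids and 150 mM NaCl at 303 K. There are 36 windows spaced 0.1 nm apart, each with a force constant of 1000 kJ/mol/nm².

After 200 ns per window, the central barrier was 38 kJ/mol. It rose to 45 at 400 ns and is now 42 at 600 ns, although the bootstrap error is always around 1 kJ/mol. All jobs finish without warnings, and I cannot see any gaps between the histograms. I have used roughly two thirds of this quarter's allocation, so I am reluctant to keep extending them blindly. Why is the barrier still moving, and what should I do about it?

Most likely, the central windows switch slowly between states with and without a water and headgroup defect around the cation. Histogram overlap misses this, and bootstrapping correlated frames understates the error. Pause the extensions and do this:

1. Recalculate in separate 100 ns blocks, zeroed in bulk water. Discard early drift, which can reflect POPG gathering around the solute, and estimate errors from the remaining blocks.
2. Plot water and phosphate contacts per window. Rare jumps implicate defects, while gradually rising POPG contacts implicate lipid sorting.
3. Rerun only the six to eight worst windows, with three independent 200 ns starts covering both defect states.

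If those disagree, bias hydration as a second coordinate. If the blocks show no drift and roughly 42 ± 4 kJ/mol answers your question, stop there.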